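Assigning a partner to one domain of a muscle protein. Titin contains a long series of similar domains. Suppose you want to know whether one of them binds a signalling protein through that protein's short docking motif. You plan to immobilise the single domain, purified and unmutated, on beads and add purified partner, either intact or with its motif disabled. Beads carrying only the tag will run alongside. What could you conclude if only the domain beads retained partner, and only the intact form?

You could conclude that the domain binds the motif directly. Difficulty arises when a site is judged by deleting it from a large protein. Removing the R8 domain from talin1 raises Caskin2 recovery in COS-7 overexpression pulldowns, despite R8 being a direct site.

Here the bait is one purified, unmutated domain. There are no neighbouring domains to supply binding, no deletion to disturb the fold, and no lysate proteins to form a bridge. Compare the lanes in the ordinary way, and report motif-dependent retention as a direct binding site.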